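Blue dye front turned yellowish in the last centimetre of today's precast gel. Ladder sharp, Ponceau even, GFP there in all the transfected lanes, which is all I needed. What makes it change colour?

The dye, usually bromophenol blue, is a pH indicator. It is blue above about pH 4.6 and passes through green to yellow by about pH 3, so the front most likely met a more acidic region at the bottom of the gel. Electrolysis generates acid at the positive electrode, which sits at that end, and the effect can show late in a run when the buffering is stretched.

With a sharp ladder, even Ponceau and GFP in the expected lanes, your result stands and there is nothing to repeat.

If it happens again, or starts earlier in the run, check these in order:

1. Use fresh running buffer at the correct dilution, since reused or overdiluted buffer holds its pH less well. Don't adjust it with acid or base.
2. Fill the outer tank to the recommended level and check that the inner chamber isn't leaking.
3. Confirm that the buffer matches the gel, such as MES or MOPS for Bis-Tris, and that the gels are in date.

It would only deserve more attention if the small bands began to smear or distort. For GFP, at about 27 kDa, you can simply stop the run with the front a centimetre or so from the bottom.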